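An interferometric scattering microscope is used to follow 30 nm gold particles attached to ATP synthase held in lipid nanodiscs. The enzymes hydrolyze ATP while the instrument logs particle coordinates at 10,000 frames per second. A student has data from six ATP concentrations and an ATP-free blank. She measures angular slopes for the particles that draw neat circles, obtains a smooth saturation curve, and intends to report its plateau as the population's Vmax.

**Question 1. Does the smooth curve justify her report?**

It does not. Most real rotors may appear as smudges, and the neat circles can be the slower ones. A similar proportional shortfall at every concentration lowers Vmax without spoiling Km or the fit. An error of around a fifth is possible, although evidence on its size is limited and instruments may differ. Adding smudges to her angle analysis would also give low speeds, since spurious passages across the center lose revolutions.

**Question 2. How should she process the coordinates?**

She should let the spectrum determine both membership and speed. First she tracks every particle, blank included, removing pairs by brightness or orbit radius and deleting tracks that switch particles. She computes the two-sided power spectrum of x + iy, labeling the motor's direction F and the opposite direction R. Her score is sum(F − R)/sum(F + R), evaluated up to 5,000 Hz from the smaller of 10 Hz and 5% of the typical rate.

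Where a particle pauses, she fits a robust piecewise trend to its angle and retains the longest segment exceeding one-third of its peak speed. A Gaussian fitted to that segment's F − R gives revolutions per second at its center. Her initial minimums are a whole-record score of 0.15, a spinning score of 0.2, and a Gaussian covering 80% of the difference area. She averages accepted speeds by concentration and refits. This assumes sustained, mostly one-way rotation well below 5,000 Hz.

**Question 3. How can she check the outcome?**

On a plot of score against apparent angular speed, the blank should be symmetric about zero and ATP should add a one-sided tail. She tightens thresholds until hardly any blank particles pass, and mirrors them to estimate false positives. To test the estimator, she compares angular and spectral speeds on clean particles, those with at most 2% of points within one-third of the orbit radius. To test selection, she compares spectral speeds between these and the remaining rotors.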